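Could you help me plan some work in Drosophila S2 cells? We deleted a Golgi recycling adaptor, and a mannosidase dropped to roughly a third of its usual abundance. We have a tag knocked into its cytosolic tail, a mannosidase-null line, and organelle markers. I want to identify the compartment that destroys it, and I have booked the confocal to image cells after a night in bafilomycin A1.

Base your answer on blots of lysosomes isolated without bafilomycin, from cells grown with and without lysosomal protease inhibitors. The pump that bafilomycin blocks also acidifies the Golgi, and overnight exposure may strand your mannosidase there, wherever it would normally end up.

1. Set up duplicate wild-type and adaptor-mutant cultures. Load them with dextran-coated magnetite for 24 hours, then chase for 24 hours. During the chase, give one of each pair E64d, leupeptin and pepstatin A. Check that your S2 cells tolerate this.

2. Break the cells without detergent, spin out nuclei, and pass the supernatant over a magnetic column. Confirm lysosome recovery and probe for Golgi and ER carryover.

3. Blot the fractions and untreated lysates for the tail tag. Keep the low-molecular-weight region and expose generously, since luminal digestion can leave short tagged stubs.

4. Divide the signals for any precursor, mature enzyme and fragments by a lysosomal membrane marker. Wild-type lysosomes may contain some enzyme, so look for a mutant increase accompanied by fragments. If the untreated mutant signal is low, digestion may have erased it. A rise with inhibitors would reveal that delivery.

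5. Stain both sets for the tag and a lysosomal marker, using your null line to define background. In these and your bafilomycin images, calculate Golgi/whole-cell and lysosomal/whole-cell intensity separately. A bright Golgi after bafilomycin does not establish normal retention.

6. See whether bafilomycin reduces the fragments, and interpret that beside the images, because stopping either transport or digestion would do so. If the enzyme is normally cleaved, repeat the isolation with its processing protease inhibited to learn whether delivery requires cleavage.

The exit block is inferred from localization, and its strength in your fly cells needs checking against the fractions. Protease inhibitors also reveal cargo better in some lines than others, so treat a negative result as unresolved.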